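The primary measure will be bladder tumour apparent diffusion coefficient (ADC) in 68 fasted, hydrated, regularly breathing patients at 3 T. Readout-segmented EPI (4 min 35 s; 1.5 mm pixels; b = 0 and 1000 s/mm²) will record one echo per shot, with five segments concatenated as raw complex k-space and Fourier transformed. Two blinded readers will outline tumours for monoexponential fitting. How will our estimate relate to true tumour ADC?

The reading depends on whether the five segments of each image fit together. Breathing, peristalsis and bladder filling over four and a half minutes could blur the tumour margins, which alone might be tolerable. The greater concern is motion during the diffusion gradients. At b = 1000 s/mm², a displacement of roughly ten to twenty micrometres can change the signal phase by radians. Even regular breathing and arterial pulsation produce this much movement, and it differs from shot to shot and across the pelvis.

Single-shot imaging largely escapes this because all of k-space shares one phase pattern, which disappears in the magnitude image. Readout-segmented imaging normally records a second, navigator echo to correct each shot and identify those needing reacquisition. Our protocol records only one echo and joins the raw complex segments, so the phase errors remain. They will cause ghosting, ringing and patchy signal loss in the diffusion-weighted images, while the b = 0 images remain comparatively clean.

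The fit will treat lost signal as diffusion. For illustration, a 20% loss at b = 1000 adds about 0.22 × 10⁻³ mm²/s to a true ADC of around 1.0 × 10⁻³ mm²/s. Regions receiving displaced signal may instead read too low. Averaging 68 patients will not remove the bias, and the two readers could agree closely because they are outlining the same corrupted maps.

Before enrolment, we should add a two-dimensional navigator with phase correction and reacquisition, or switch to single-shot EPI, and check the images in volunteers. As currently specified, our estimate will be an unreliable measure of true tumour ADC, probably too high on average and wrong by a different amount in each patient.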